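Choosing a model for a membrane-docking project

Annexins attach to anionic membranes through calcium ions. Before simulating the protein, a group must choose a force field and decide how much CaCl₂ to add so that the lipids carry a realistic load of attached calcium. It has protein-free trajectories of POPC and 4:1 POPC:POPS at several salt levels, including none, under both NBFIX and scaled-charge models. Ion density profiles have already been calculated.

Both decisions depend on how many ions coordinate the lipids, which the profiles cannot reveal. Hydrated and coordinated calcium occupy overlapping depths. On phosphatidylcholine, NBFIX can greatly reduce coordination while leaving the profile much the same. Build a binding curve from contacts before choosing.

First, select all phosphate and ester carbonyl oxygens, together with the POPS carboxylate oxygens. Including the carboxylates is essential, since NBFIX calcium can prefer them.

Second, place the cutoff at the first minimum of the calcium–oxygen radial distribution function, near 0.325 nm. Verify it for each model and test that slight adjustments leave the result stable.

Third, count the ions within that periodic distance of any selected oxygen, once per ion per frame. Divide the mean by the lipid total for both leaflets. Check that ions exchange repeatedly, as a plateau alone does not establish convergence.

Fourth, obtain the bulk concentration from the region most distant from the membrane:

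c = 55.5 M × N_calcium/N_water.

Plot bound ions per lipid against c for every simulation, and add experimental isotherms where available.

Fifth, validate on pure POPC. Calculate S = ⟨3cos²θ − 1⟩/2 for the headgroup α and β C–H bonds, where θ is the bond's angle to the normal. Compare the changes from salt-free values with NMR at equal bulk concentration. This test is unreliable for PS.

Charge scaling is usually closer to experiment on POPC, but the evidence for PS is mixed, and NBFIX may bind as strongly or more strongly. Compare counts and contact durations on the actual mixture at matching c. If the models disagree and no experiment separates them, carry both forward.

Finally, choose the salt loading that yields the target bulk concentration, read the attached calcium from the curve, and recheck c in the protein's box.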